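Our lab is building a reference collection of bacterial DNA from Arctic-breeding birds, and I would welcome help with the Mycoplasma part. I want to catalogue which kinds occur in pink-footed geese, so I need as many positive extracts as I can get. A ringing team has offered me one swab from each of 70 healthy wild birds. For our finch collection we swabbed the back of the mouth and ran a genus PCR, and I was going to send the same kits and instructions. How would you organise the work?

Swabbing the mouth and throat is customary for bird mycoplasmas, but with geese it is likely to leave you very little to catalogue. Their mycoplasmas are associated with the cloaca and reproductive tract, and broad primers cannot amplify DNA that the swab never collected. In closely related wild geese, expect most healthy birds to be positive at the cloaca and very few at the throat. Rewriting the kit instructions for cloacal sampling matters more than anything you do at the bench.

1. Ask the ringers to slide a sterile synthetic swab gently 1–2 cm into the vent and roll it on the wall. It needs to collect material from the lining, beyond any droppings.
2. Supply tubes of PCR-compatible preservative. These should stay cool and reach a freezer at −20 °C or below the same day.
3. Screen the extracts by genus-specific 16S rRNA PCR, with an internal amplification control to reveal faecal inhibition.
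4. Type the positives for M. anserisalpingitidis first, then M. anseris, M. anatis and M. cloacale.
5. Sequence the 16S product whenever all four assays are negative. Geese carry unnamed mycoplasmas, which belong in your catalogue too.
6. Verify several M. anserisalpingitidis identifications by partial rpoB sequencing.
7. Record positives over birds tested, with host species and swab site, keeping the goose and finch figures apart.

Applying this to pink-footed geese is an inference. The support is modest and comes chiefly from dead white-fronted and bean geese. You can check it by getting both swabs from some birds, if allowed, or from fresh hunted carcasses, and counting cloaca-only against throat-only positives.

Leave your finch protocol alone, because this preference does not carry over to unrelated birds. Describe your entries as DNA detections, without implying disease or transmission.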